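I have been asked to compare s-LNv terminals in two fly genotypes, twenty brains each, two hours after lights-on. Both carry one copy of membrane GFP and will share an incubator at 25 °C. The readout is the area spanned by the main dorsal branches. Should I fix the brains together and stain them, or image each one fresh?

Reporter dose and temperature may influence remodelling, but both are matched here, so neither favours one genotype.

That leaves the fact that one route measures shape after a preserving treatment. Such treatments can keep a specimen's bulk while losing its slenderest parts, probably because these are poorly stabilised. In these very terminals, fixation removes the thin filopodia from boutons, which is why protrusions have to be counted in unfixed brains.

For that loss to mislead me, though, my number would have to depend on filopodia. It depends on where the main branches run, and fixation is suitable for measuring gross spread. It also lets me sample many flies within one circadian window, which is hard to do when imaging them singly.

I will fix both genotypes at the appointed hour, stain and mount them alike, and measure the area blind, with each brain as one replicate.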